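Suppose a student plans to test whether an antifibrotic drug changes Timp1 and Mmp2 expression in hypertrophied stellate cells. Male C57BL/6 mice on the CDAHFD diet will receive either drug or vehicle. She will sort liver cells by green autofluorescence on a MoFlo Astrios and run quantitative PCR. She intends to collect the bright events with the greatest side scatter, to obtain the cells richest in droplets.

**What will her gate deliver?** It will mostly deliver opaque cells without discrete droplets, probably dead or injured. Around a quarter will be intact, against around half at medium scatter.

**Would checking fluorescence purity reveal this?** No, because opaque and intact cells are both bright green.

**What should she do?** She should pilot-sort both bands from each treatment group and score them by phase contrast with trypan blue. If the medium band is clearly more intact, she should cap scatter identically for both groups. Otherwise, she should collect all bright events.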